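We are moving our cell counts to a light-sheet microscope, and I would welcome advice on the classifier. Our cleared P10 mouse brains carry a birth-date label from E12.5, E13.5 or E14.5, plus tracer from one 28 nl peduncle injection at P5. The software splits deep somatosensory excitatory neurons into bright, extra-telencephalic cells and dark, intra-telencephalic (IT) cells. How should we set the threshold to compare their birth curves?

No threshold can recover neurons that never took up tracer. Your injection favors the E13.5 cohort, while E12.5 neurons stay dark despite being non-callosal. The software would give IT a false early peak, potentially inverting your curves' order.

Change the injection so that bright means IT. Fill the callosal tract to saturation with fluorescent cholera toxin B at P5, when immature IT axons have yet to withdraw. Image the other hemisphere at P10, discard brains with patchy upper-layer filling, and plot the bright fraction of each birth-dated excitatory cohort by layer.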